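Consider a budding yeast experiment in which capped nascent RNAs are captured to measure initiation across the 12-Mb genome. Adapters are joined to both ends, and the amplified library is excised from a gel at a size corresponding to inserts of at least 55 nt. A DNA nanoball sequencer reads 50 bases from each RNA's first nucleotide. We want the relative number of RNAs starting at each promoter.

One would ordinarily align the reads whole and count their starts, but this trusts the gel to have removed every short insert, which it may not have done.

An insert of length L below 50 gives L genomic bases followed by 50 − L bases from the adapter side. End-to-end alignment fails once that tail exceeds a few bases. If a promoter yields N reads and a fraction f have such tails, its observed count is about N(1 − f). Across a library, f can be around one half, so measure it by searching for adapter. Since f can vary among promoters, rescaling cannot repair the counts.

The first L bases still locate the start. Therefore, trim the 3′ adapter and realign, then shorten unplaced reads base by base until their 5′ prefixes match exactly. A k-base prefix has about 2G/4^k chance matches in a genome of G bases, or 0.006 here at 16 nt, which makes that a reasonable initial floor.

Finally, pooling would hide which promoters give short products. Count starts by strand and insert length, accepting an insert as short only where adapter follows.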